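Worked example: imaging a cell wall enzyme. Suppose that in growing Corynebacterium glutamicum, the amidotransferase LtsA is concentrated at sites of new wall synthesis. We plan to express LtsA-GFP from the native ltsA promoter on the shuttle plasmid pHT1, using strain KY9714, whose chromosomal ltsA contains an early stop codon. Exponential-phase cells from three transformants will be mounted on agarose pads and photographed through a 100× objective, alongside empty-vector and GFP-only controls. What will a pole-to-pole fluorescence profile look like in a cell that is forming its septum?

The profile should have three peaks, one at each pole and one near midcell, separated by troughs of weaker cytoplasmic fluorescence.

This follows from how C. glutamicum grows. It lacks MreB and elongates by inserting wall material at its tips, where DivIVA organises synthesis. During division, it also builds wall at the septum. An enzyme concentrated at sites of new synthesis will therefore appear as two polar caps and a transverse band. The peaks need not be equal, since the poles can grow at different rates and the septal signal changes as the cross-wall develops. The septum may also lie slightly off centre.

Could GFP itself put LtsA in these places? GFP has no affinity for poles or septa, so it would have to act by masking a targeting surface or making the fusion aggregate. Aggregates do collect at bacterial poles, but they are mainly a problem with strong overproduction, and usually form compact, irregularly distributed spots. They would poorly mimic two caps plus a band that appears with septation. Here, the native promoter should keep expression moderate, even with extra plasmid copies, and there is no full-length untagged LtsA to compete for binding sites. Nothing in this design gives a particular reason to expect the tag to override normal targeting.

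The GFP-only cells should give a broad plateau that falls away at the ends, perhaps dipping where a mature septum excludes cytoplasm. Empty-vector cells should show only faint autofluorescence. After subtracting that background and scaling cell length from 0 to 1, expect the LtsA-GFP maxima near 0, 0.5 and 1 in all three transformants, with the middle peak absent from cells that have not begun a septum.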